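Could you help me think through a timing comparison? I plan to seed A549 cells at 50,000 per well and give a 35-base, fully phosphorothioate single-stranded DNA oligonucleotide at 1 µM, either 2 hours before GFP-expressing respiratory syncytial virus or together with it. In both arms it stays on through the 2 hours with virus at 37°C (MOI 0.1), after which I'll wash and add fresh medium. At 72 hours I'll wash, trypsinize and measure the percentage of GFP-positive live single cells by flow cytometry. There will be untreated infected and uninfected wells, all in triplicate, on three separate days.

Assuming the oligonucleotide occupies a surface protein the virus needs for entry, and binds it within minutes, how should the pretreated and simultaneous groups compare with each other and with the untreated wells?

A pretreated cell meets the virus with its entry protein already occupied. A cell in the simultaneous arm meets both together and has a few minutes of incomplete protection. For that interval to matter, a substantial share of the virus would have to pass the blocked step within it. Virions diffuse slowly to the monolayer, attach throughout the two hours and need further time to enter, whereas the oligonucleotide is abundant and binds quickly. Only a small fraction should get ahead of it.

During pretreatment, the cell also internalises some oligonucleotide and replaces surface proteins. However, the phosphorothioate backbone resists degradation, and 1 µM provides a large reservoir to occupy newly exposed sites. Both arms should therefore experience nearly the same blockade for most of the inoculation.

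After the wash, free oligonucleotide and most unbound virus are gone, and protection may fade. Cells already infected begin releasing progeny after roughly a day, so the 72-hour measurement includes secondary spread. This could narrow the gap from untreated wells, particularly if those approach a plateau or lose infected cells as detached material and syncytia. Erasing the gap would require the treated cultures to catch up from far fewer founders. At MOI 0.1, with only a few rounds of largely local spread, a strong initial block should remain visible, and both treated arms undergo the same expansion.

The pretreated and simultaneous groups should thus show similar GFP-positive percentages, both well below the untreated infected wells and probably somewhat above uninfected background. Any advantage from pretreatment should be small. That similarity is what rapid receptor occupancy predicts, although the percentage reduction at 72 hours should not be read as the exact fraction of entry events blocked.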